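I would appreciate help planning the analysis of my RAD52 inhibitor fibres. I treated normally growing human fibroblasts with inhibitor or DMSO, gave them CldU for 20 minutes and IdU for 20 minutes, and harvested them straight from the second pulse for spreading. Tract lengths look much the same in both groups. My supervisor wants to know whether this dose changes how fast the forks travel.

A fibre stains along its whole length provided one labelled strand is present. This matters after a prolonged stall, when degradation of just one nascent strand can go unseen unless S1 nuclease removes the other. You harvested immediately, without stalling, and are measuring distance travelled, so your standard spreads are appropriate.

Measure IdU segments in dual-labelled fibres with the slides blinded. Convert to kilobases using your stretching factor, divide by 20 minutes, and compare replicate medians. If they agree, report no detectable change in fork speed at this dose.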